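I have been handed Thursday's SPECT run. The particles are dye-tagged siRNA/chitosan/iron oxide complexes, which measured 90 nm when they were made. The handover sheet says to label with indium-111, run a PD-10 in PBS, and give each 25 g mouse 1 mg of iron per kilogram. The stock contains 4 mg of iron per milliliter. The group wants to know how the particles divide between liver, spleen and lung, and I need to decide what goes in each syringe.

Charge-assembled complexes can enter a desalting column small and emerge in PBS partly as micron-sized clumps. So I cannot rely on that 90 nm, and a bright lung might just reflect my preparation. Good radiochemical purity would not warn me.

I'll combine the fractions where dye and counts peak together, then put them through a sterile 0.22 µm PVDF filter. Losing around 20% is affordable. Only then will I measure activity and concentration, using dilutions of these same particles as standards.

Each mouse needs 1 mg/kg × 0.025 kg, or 0.025 mg of iron. The stock figure suggests about 6 µL, which would badly underdose. If my filtrate is twentyfold weaker, at 0.2 mg/mL, I need 125 µL. I'll check the real volume against our limit and the counts needed.

I don't know that chitosan particles will behave this way, so I'll do a run with stable indium first, sizing at every stage. I want one final peak well below the pore size, polydispersity under 0.3, reasonable recovery, and free siRNA on a gel only with heparin.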